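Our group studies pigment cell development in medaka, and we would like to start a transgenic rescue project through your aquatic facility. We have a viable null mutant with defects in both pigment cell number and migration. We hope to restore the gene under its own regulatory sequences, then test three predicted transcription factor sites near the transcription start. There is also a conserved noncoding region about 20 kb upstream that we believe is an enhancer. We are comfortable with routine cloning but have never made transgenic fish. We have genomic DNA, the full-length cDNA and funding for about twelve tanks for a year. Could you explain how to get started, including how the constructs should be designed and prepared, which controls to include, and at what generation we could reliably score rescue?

Start by showing that a wild-type construct rescues both defects, and build the site mutants once it does. Injected fish are mosaic, so expect a first indication in F0, usable scoring in F1 and reliable comparisons in F2. At two to three months per generation, a year is workable but tight.

1. Arrange animal and GM approvals and injection training, and expand your mutant stock now. Check that the background carries no other pigment mutations affecting your cells.

2. Clone the conserved region with a couple of kilobases of native flank on each side, followed by 3 to 5 kb of promoter including the 5′ UTR, the cDNA and a polyadenylation signal. A closely trimmed enhancer may rescue yet be so marginal that a promoter site looks essential when it isn't. The length needed varies by locus, so compare a short version in F0 and build on whichever best restores both number and migration. A 2A-linked fluorophore reports expression, and a lens or heart marker identifies carriers independently of rescue.

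3. Flank the insert with I-SceI sites, a standard method in medaka. If you can obtain a phiC31 landing line, it is better for comparing variants because all share one insertion site, though crossing it into your mutant takes time.

4. Sequence the whole plasmid and make an endotoxin-free preparation. Inject about 10 ng/µl with fresh I-SceI into the cytoplasm at the one-cell stage, ideally in mutant embryos. Keep the enzyme in aliquots at −80 °C, and chill eggs briefly to delay cleavage.

5. Include uninjected mutants, wild type, a fluorophore-only construct and one lacking the enhancer. Mutate the three sites together first, using substitutions that preserve spacing, and separate them only if rescue falls.

6. Raise 30 to 50 marker-positive fish per construct, cross them to mutants, and aim for three independent lines, since position and copy number affect expression.

7. Score cell number and migration separately, blind and at a fixed stage, against nontransgenic siblings. If a site mutation abolishes both, retest it with a longer enhancer fragment before calling it essential for both.

Twelve tanks will support only two or three constructs at once, so use F0 embryos to prioritise. If the wild-type construct fails, try a BAC or fosmid spanning the locus. If the three sites are your main interest, editing them directly with CRISPR avoids position effects altogether and tests whether the native gene needs them.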